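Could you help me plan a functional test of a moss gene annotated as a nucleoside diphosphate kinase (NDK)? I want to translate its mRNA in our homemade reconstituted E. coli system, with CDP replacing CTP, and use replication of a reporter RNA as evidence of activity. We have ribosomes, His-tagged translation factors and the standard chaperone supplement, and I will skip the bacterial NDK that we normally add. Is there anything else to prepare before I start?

Yes, prepare a cleaner mixture. Bacterial NDK travels with the other ingredients, so your reporter could replicate even if the moss protein did nothing.

Begin by taking trigger factor out of the supplement. It can hold on to considerable NDK activity through repeated purification, and the ribosome can make protein without it. Should the moss enzyme need it for folding, add back only a batch that tests clean.

Next, run all other tagged proteins through two affinity columns in succession, trying salty washes with nonionic detergent first. Spin the ribosomes down twice through two fresh washes containing 0.33 M KCl and 1% Triton X-100, and remove the wash buffer on a 30 kDa filter.

These conditions come from a single laboratory, so verify the result. Measure CTP-dependent ATP formation from ADP in the assembled mixture against a blank and 1.6 and 16 nM NDK standards. Then compare moss mRNA, E. coli NDK mRNA and no mRNA.

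You will probably make less protein afterwards. Reserve some untreated mixture to check that the moss message translates, and interpret a negative result cautiously.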